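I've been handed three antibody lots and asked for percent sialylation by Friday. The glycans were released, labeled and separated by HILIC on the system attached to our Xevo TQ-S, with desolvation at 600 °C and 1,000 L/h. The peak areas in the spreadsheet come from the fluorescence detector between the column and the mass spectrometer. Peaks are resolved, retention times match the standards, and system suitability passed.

Does that hot source matter? It would if I were quantifying glycopeptide ions, since desolvation heat, gas flow and, to a lesser degree, capillary voltage can knock off sialic acid even when a cone ramp looks flat. But my areas are optical, recorded before anything reaches the sprayer. Whatever breaks afterward cannot alter them, and the standards support the assignments. I have no reason to retune. I'll sum the sialylated fluorescence areas, divide by the total glycan area, multiply by 100 and report each lot as usual.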